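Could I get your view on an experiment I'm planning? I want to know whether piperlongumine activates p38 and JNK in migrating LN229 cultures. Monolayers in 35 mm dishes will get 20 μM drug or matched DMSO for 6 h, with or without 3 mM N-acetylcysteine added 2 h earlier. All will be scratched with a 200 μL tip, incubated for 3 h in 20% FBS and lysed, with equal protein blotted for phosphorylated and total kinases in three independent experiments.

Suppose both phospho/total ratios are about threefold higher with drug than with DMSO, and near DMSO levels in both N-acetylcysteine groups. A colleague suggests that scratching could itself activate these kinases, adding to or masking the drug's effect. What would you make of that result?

A phospho/total ratio reports the balance of kinase activation and dephosphorylation at lysis, averaged over the whole dish. Scratching can certainly switch on p38 and JNK, but that response is strongest near the wound and usually peaks within the first hour. You are lysing at 3 h, and most of your protein comes from cells well away from the edge.

Could what remains explain the difference? It would have to be much greater in the drug dishes, yet the DMSO dishes get the same scratch, serum and timing, so the injury signal is already in your baseline. If anything, a shared background would shrink the fold change. Masking would matter if scratching drove phosphorylation to its ceiling, but a threefold rise shows there was room to respond. And if the drug prolongs the wound response, that is still a drug effect in the cultures you are asking about.

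So I would conclude that piperlongumine raises p38 and JNK activation about threefold in migrating LN229 cultures, and that N-acetylcysteine pretreatment prevents it.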